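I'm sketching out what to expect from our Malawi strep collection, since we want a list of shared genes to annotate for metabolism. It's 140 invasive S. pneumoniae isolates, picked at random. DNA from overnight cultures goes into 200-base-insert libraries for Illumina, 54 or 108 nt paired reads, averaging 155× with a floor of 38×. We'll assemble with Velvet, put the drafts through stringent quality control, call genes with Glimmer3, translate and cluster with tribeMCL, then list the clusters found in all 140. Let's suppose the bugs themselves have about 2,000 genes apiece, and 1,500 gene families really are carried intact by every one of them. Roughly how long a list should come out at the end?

Let's start with what could shorten the list: a family has to be found 140 times, so small errors compound. If we independently missed each family in 0.1% of genomes, we'd keep 87%, or about 1,300. At 0.5%, we'd keep only half. So which rate is realistic?

Even at 38×, with lower effective k-mer coverage, random gaps should be very rare, and most genomes have far more depth. Our short inserts will break assemblies at repeats, perhaps a few hundred times per genome. But those breaks recur at the same insertion sequences, RNA operons and repetitive surface protein genes, so they mostly hit the same few families or miss core coding sequence altogether. A split gene also usually leaves a fragment that Glimmer3 can call and tribeMCL can place in the right cluster. We need only that presence, and quality control removes the poor drafts that would cost us most.

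Gene calling will inconsistently miss some short genes, and clustering may merge some related families. Together with assembly losses, that plausibly costs several tens to a hundred or so.

We should expect roughly 1,400 clusters, with about 1,300–1,500 plausible. That is a modest undercount and a sound basis for metabolic annotation. If a pathway has an odd gap, we can look among clusters found in 138 or 139 isolates.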